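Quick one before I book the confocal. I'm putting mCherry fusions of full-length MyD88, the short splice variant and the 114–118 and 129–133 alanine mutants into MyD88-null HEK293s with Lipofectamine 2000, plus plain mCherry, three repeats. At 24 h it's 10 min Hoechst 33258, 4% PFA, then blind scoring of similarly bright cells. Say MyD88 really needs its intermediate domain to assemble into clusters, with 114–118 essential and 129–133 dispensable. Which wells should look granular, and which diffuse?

With clustering as the readout, the tag deserves a moment's thought, because a fluorescent protein that self-associates or obstructs an interface could create or suppress puncta. But mCherry is essentially monomeric, and MyD88 generally tolerates fluorescent fusions. All four variants carry the same label, so it would have to act differently on closely related constructs to scramble your comparison. Plain mCherry will show whether the label forms spots by itself, and full-length will show that the fusion can assemble. Scoring similarly bright cells also takes care of the concentration dependence of clustering. I wouldn't change the design for the tag.

On your hypothesis, full-length MyD88 should cluster, and overexpression is normally enough to drive that without IL-1β. The short splice variant lacks the intermediate domain, so it should fail to assemble. The 114–118 mutant loses the essential side chains and should behave like the short form, while the 129–133 mutant keeps what it needs. Since the cells are MyD88-null, there is no endogenous full-length protein to draw the defective versions into clusters.

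So expect granular cytoplasmic fluorescence, as puncta or larger foci, in the full-length and 129–133 wells. The short variant and 114–118 wells should look diffuse, mainly in the cytoplasm, and plain mCherry should be diffuse through both cytoplasm and nucleus. Go ahead and book the confocal.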